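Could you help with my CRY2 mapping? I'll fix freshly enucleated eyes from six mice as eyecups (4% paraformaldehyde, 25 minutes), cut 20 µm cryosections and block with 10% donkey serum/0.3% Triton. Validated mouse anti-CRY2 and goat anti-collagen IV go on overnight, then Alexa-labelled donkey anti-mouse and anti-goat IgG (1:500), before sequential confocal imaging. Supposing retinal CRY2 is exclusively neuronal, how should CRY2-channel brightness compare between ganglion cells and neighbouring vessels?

Consider an IgG molecule circulating in the mouse's retina. At enucleation the flow stops, but without perfusion nothing flushes it out. Some blood drains during dissection, while much remains in the small vessels. Paraformaldehyde then crosslinks the IgG in place, and sectioning and Triton expose it. Donkey serum blocks nonspecific sites but leaves its epitopes available. When donkey anti-mouse IgG arrives, it binds this resident antibody just as it binds the anti-CRY2 primary.

The effect is likely to be large. Plasma contains IgG at roughly milligrams per millilitre, whereas CRY2 is a scarce regulatory protein, so even a small retained fraction could rival the true signal. The blood-retinal barrier confines most of that IgG to vessels, producing a convincing pattern within the collagen IV outlines. Neither primary antibody validation nor sequential imaging prevents this.

Vessels will therefore probably be bright in the CRY2 channel, often matching or exceeding ganglion cells, despite containing no CRY2. Sections lacking anti-CRY2 but receiving both secondaries should retain the vascular signal and lose the neuronal signal. Directly conjugating the primary or using a validated rabbit antibody would avoid the problem, while saline perfusion and anti-mouse Fab blocking would reduce it.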